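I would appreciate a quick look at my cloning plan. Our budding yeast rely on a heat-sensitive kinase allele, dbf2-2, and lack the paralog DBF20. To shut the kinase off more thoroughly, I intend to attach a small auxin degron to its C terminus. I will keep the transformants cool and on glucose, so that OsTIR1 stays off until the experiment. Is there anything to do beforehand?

Yes, introduce CDC14-TAB6-1 before you tag. Glucose will not protect these cells, because the tag alone drops their only, already impaired kinase below the activity needed to live. In W303, that holds for a single miniAID repeat as well as for three, so going smaller is no cure. The dominant bypass loosens Cdc14 from the nucleolus, easing the step that Dbf2 normally promotes. Once it is confirmed, add 3×miniAID at 25°C. Expect good growth until galactose and auxin together stop proliferation, and keep the bypass in all comparison strains.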